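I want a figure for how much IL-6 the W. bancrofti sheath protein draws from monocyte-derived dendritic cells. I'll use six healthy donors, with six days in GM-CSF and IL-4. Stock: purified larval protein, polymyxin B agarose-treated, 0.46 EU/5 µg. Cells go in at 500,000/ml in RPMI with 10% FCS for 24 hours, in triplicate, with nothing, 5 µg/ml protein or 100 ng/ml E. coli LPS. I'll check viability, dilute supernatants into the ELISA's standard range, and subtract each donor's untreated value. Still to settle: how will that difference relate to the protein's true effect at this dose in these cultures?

The ELISA measures IL-6 accumulated over 24 hours, and subtracting each donor's untreated value removes spontaneous secretion. What remains is the response to whatever came with the protein, so residual endotoxin is worth converting into a dose.

At 5 µg/ml, the cultures receive 0.46 EU/ml, or roughly 0.05 ng/ml LPS. That is about 2,000-fold below the positive control, although that control is saturating. More to the point, six days in GM-CSF and IL-4 leaves these cells with little CD14, making them less sensitive than fresh monocytes. Substantial IL-6 release usually takes LPS approaching the ng/ml range. This trace sits around or below threshold and could add a little, but is unlikely to account for a clear response.

The difference should therefore be a good estimate of the protein's true effect at this dose, given comparable viability. I will average the triplicates, correct for dilution, and report the mean of the six donor differences in pg/ml with its 95% confidence interval.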